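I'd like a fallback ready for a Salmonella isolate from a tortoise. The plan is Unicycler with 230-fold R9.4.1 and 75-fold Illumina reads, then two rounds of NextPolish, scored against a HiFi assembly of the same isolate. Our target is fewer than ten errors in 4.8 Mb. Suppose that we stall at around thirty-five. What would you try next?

A plateau would suggest that what's left differs in kind from what has been removed. Each pass of one treatment clears the susceptible faults and leaves the resistant ones. Getting further can mean accepting a setback, in which those few are replaced by a much larger number that the treatment can handle.

Your survivors would probably be concentrated in repeated sequence, where an Illumina read could belong to any copy. Trying one short-read tool after another might persuade you that the target requires more sequencing, although your nanopore reads can distinguish those copies already.

Go back to the Unicycler output and run medaka on it once, choosing the model for your basecaller. If you score it at this point, expect something like two thousand errors, mostly homopolymer indels. Carry on regardless, with no Racon after medaka, through four rounds of NextPolish. Four of POLCA would do about as well, but Pilon and ntEdit don't clean up sufficiently. Judge the route only after the last round, when you can expect roughly half a dozen errors.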